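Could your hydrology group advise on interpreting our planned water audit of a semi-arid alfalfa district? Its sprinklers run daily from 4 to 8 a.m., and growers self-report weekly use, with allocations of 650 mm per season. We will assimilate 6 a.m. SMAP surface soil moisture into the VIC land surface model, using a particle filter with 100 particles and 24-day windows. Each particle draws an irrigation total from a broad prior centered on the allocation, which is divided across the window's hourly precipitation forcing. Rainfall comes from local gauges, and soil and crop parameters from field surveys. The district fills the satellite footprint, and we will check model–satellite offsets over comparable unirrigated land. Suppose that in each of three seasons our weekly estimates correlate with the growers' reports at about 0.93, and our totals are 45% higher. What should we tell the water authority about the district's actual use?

The satellite passes at 6 a.m., halfway through the sprinkler run, so it sees the top few centimetres of soil while they are being wetted. The model, as I read the plan, spreads the same water over every hour. For an illustrative 6 mm day, the real field receives 3 mm in the two hours before the overpass, while the modelled field receives only 0.5 mm. The rest of the model's water arrives at other times, with more opportunity to drain or evaporate before it is observed.

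I would therefore expect a particle with the correct total to look too dry at 6 a.m. The filter can only close that gap by favouring particles with more irrigation. Water on the leaves could also affect the retrieval, but the timing mismatch alone gives me reason to expect an overestimate. Results on this timing effect differ between research groups, however.

The other obvious explanations worry me less. The district fills the footprint, so surrounding land should contribute little. Local gauges make substantial missed rain unlikely, and field surveys constrain the soil and crop. A broad prior centred on the allocation should not force a large excess. The unirrigated comparison will catch a general offset between model and satellite, but it cannot reveal an error that occurs only when sprinklers run.

Nor does a correlation of 0.93 validate the totals, since multiplying every estimate by 1.45 leaves it unchanged. Three similar seasons are what I would expect from a fixed schedule meeting a fixed overpass. Growers who consistently reported about 70% of their use would produce the same pattern, so these results cannot separate the two explanations. I am fairly confident about the direction of the timing bias, but cannot say whether it accounts for some or all of the gap.

I would tell the authority that the estimates track reported weekly changes well, but do not establish underreporting or use above the 650 mm allocation, because the method probably inflates the totals. Before giving them a figure for actual use, I would rerun the assimilation with irrigation confined to 4 to 8 a.m., then check any remaining excess against metered pumping or deliveries.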